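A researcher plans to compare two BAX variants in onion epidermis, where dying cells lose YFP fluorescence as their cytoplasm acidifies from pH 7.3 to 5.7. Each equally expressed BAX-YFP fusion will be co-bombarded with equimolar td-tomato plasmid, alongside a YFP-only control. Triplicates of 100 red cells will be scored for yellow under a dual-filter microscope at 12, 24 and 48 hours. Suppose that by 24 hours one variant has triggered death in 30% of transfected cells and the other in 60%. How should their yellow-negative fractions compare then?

If this comparison came out wrong despite a healthy YFP-only control, I would look first at the denominator. That control contains few dying cells, so it cannot show whether dying cells stay red. If acidification quenched td-tomato too, they would drop out of the count, and you would underestimate death for both variants. But td-tomato has a pKa of about 4.7, so at pH 5.7 it should keep roughly 90% of its fluorescence. YFP, with a pKa usually around 6 to 7, loses much more. Only cells already at the limit of red detection would be lost, which is far too few to conceal a twofold difference.

The other step that the control cannot see is what happens to cells that die very early or have been dead for a long time. They might never accumulate enough red protein, or might lose it after rupture. To erase the difference, about 70% of the cells killed by the stronger variant would have to vanish, with none lost for the weaker one. That is unlikely at 24 hours. BAX must itself be made before it can kill, while bright, stable td-tomato accumulates alongside it. Loss from old corpses is more plausible by 48 hours, and you could spot it as a fall in total red cells per bombarded area.

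You should therefore expect the yellow-negative fractions to track death, at roughly 30% and 60% of red cells, with the stronger variant giving about twice the fraction. Any background seen with YFP alone will raise both slightly. For example, an independent 5% background would give about 34% and 62%, so correct for it before taking the ratio. Cells that have only just begun to die may still be yellow, but that should not disturb the ranking. The assay is suitable as planned.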